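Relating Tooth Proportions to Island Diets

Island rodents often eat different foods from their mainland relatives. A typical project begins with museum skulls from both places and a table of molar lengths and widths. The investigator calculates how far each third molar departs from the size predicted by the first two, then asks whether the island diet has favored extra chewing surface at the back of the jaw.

Before explaining a surplus, establish which dimensions show it. A third molar can be longer than predicted yet have less area than predicted, because width need not change along the row as length does. A dietary argument built on one column of the table could be contradicted by another.

Estimate area as length times width. For every skull, calculate the departure from the inhibitory cascade, D = (M3 − 2M2 + M1)/M1, in both length and area. Within each population, bootstrap individuals to obtain 95% intervals for the two means. Carry both versions through the dietary comparison, keeping the specimens identical.

Give each measure its own stated direction. The unqualified description "larger than predicted" requires both intervals to be positive, and "smaller" requires both to be negative. With any other outcome, examine relative widths before invoking selection or development.

Area is the model's original variable, while length may be less tied genetically to body size, and neither has proved superior. Evidence for reversal is limited to one species, so let the paired analysis show whether it affects your populations.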